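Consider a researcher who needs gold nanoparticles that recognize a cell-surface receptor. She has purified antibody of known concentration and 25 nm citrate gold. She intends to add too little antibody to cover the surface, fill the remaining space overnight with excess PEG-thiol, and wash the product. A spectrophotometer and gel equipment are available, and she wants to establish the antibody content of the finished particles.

**Question 1. Can she assume that the antibody stays because it arrived first and had plenty of space?**

No. PEG-thiol probably competes for occupied gold as well as empty gold. After overnight exposure and washing, an antibody held by adsorption alone may be impossible to detect. One attached through a sulfur-terminated PEG linker fares much better, with something like half the input remaining.

**Question 2. How should she make the particles?**

The decisive step is to install the linker beforehand. She incubates antibody with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at 4 °C in HEPES-buffered saline, pH 8.6, using 2.5 linkers per IgG or 20 per single-domain antibody. She combines the product with bare gold for two hours at 4 °C, starting near 10 IgGs or 50 single-domain antibodies per particle and titrating to avoid aggregation. Excess 5 kDa methoxy-PEG-thiol follows, overnight at 4 °C, and then centrifugal washes.

**Question 3. How does she find out what she has made?**

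Evidence for the loss is limited and varies among laboratories, so she takes unmodified antibody through the same process. For both washed samples, she determines particle concentration at 450 nm using ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹. She strips them with DTT, heats with SDS at 95 °C for 15 minutes, pellets the gold, and runs the supernatants on SDS-PAGE. She uses a fluorescent stain and both unmodified and PEGylated standards, since PEG alters migration.

Antibodies per particle = (protein mass / molar mass) / moles of particles.

An empty lane gives only an upper limit, set by the weakest visible standard. Supernatants saved before and after backfilling show when protein was lost. Finally, she tests binding on cells against PEG-only particles, since soluble receptor can make a weak binder look good.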